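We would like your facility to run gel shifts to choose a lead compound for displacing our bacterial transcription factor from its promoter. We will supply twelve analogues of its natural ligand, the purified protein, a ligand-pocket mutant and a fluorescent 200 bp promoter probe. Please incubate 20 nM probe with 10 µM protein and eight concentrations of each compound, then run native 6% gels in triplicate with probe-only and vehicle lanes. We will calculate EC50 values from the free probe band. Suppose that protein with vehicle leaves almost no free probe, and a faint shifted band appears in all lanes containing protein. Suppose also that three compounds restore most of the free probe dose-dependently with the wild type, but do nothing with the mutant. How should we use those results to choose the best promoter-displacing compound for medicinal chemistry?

Ten micromolar protein against 20 nM probe is a 500-fold excess, and that worries me because free probe will only return once active protein falls to roughly the level needed to bind the DNA. If the factor binds in the nanomolar range, a compound must occupy nearly all of it first. Assuming one pocket per protein, that takes around 10 µM compound however tightly it binds. A nanomolar ligand and one a hundred times weaker could then give almost the same EC50, and triplicates would only make that uninformative number more precise.

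I also wonder where the probe has gone. If the free band disappears and the shifted band is faint, most of the fluorescence is unaccounted for. At this concentration, extra protein may coat the 200 bp fragment nonspecifically or form aggregates that stay in the well. Smearing or quenching could contribute too. Restoring free probe might therefore mean dissolving a large assembly, while the faint band, which persists in every protein lane, might be the specific promoter complex that none of the compounds removes.

The mutant does settle some things. Provided it still takes up the probe, its failure to respond argues strongly against compounds acting through DNA intercalation, dye interference or general denaturation. The vehicle lanes take care of the solvent. I am fairly confident that the three hits would be acting through the pocket, but a pocket ligand can change aggregation as well as promoter recognition, so the mutant cannot tell me which is happening.

I would treat those three as candidates and would not choose among them from these EC50 values. I would first titrate protein downward from 10 µM into the low nanomolar range, using as little probe as we can image well, and find the lowest concentration that moves about three quarters of it into a discrete band. As checks, I would image the wells to account for the missing signal, and confirm that unlabelled promoter competes away the band while scrambled DNA does not. Then I would rerun all twelve compounds under that condition, since the protein excess could have hidden useful ones, and send forward the one that most potently converts the specific complex into free probe.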